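When does a change in fluorescence belong to the thing under study?

A green outline around a chloroplast seems to locate a green-tagged protein in its envelope. However, the organelle can produce that outline unaided, and the protein acquires a location it may never occupy.

A falling signal in a gel made with tissue matrix seems to deny that fluorescent crosslinks are forming. However, the crosslinking reagents dim the matrix's native fluorescence, possibly by oxidising it. Both readings merge the target with its surroundings.

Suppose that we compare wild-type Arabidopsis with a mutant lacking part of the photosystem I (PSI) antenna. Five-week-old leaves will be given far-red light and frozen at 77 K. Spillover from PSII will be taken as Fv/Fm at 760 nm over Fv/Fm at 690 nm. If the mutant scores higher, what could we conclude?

This channel also merges two sources. PSI is the target, and PSII supplies a background that is unexpected, like the outline, and changing, like the matrix. Because it rises during induction, it adds apparent spillover. Weaker PSI emission alone could therefore raise the mutant's score, and increased transfer would remain unproven.

In ordinary leaves, PSII's drawn-out tail persists as the PSI band fades, leaving an Fv/Fm trough near 750 nm with more contamination on either side. A mutation may move that trough.

For each genotype, first measure Fm and R = Fv/Fm at 690 nm and over 730–780 nm, extending to shorter wavelengths if needed. Read PSI at the minimum. Fit R = γR690 + (1 − γ)RI, taking γ = (a + bλ)/Fm for the PSII share and RI for pure PSI. Claim a difference only if it survives in (R/R690 − γ)/(1 − γ).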